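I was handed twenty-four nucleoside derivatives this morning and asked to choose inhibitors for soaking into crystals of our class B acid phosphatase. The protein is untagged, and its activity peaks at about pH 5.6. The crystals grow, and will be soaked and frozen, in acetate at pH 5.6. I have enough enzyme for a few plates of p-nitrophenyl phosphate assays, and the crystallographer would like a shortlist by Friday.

My first thought is to screen at the activity optimum, so let me consider whether that could mislead me. It can when the inhibitor is wanted for another pH, or for no particular one, because a compound that looks inert or stimulatory in acid may inhibit at pH 8. These crystals, however, meet their ligands at pH 5.6 and stay there. Inhibition that appeared only in alkaline buffer would be no reason to choose a compound for this soak. One pH will do.

I will use 50 mM acetate at pH 5.6 with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. After checking that 15 nM enzyme and 1 mM substrate give a linear time course, I will test each derivative at 100 µM, and at 1 mM where it dissolves. I will stop 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm, subtract enzyme-free blanks and divide by the vehicle rate. Reproducible inhibitors go on Friday's list, although inhibition cannot promise a successful soak.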